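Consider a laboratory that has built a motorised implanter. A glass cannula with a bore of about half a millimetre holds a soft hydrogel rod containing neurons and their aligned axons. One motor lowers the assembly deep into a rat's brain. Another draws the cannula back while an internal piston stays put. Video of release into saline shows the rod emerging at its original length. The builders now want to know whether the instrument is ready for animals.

Ask yourselves what the cannula meets on the way down. Saline flows aside, whereas brain can wedge into the opening and compress the graft against the piston. However precise the second motor is, the damage may precede its first movement.

The remedy is to travel with the tip closed. You select a thin polymer sleeve that just slides over the glass, and seal its end with heat. Leave half a millimetre of seal and make three longitudinal cuts, which release trapped air and provide places to tear. After loading, put on the sterile sleeve. Open the dura, drive to depth and hold the cannula rigid. Pull the sleeve upward until it splits, and only then retract cannula and sleeve over the motionless piston.

Experience with this is limited to qualitative work with needles in rats, so your instrument needs its own validation. Start in gel, checking that the seal opens gently without chipping the glass. Then examine whole tracks in cleared tissue collected immediately, comparing labelled cell bodies and axons with their arrangement before loading.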